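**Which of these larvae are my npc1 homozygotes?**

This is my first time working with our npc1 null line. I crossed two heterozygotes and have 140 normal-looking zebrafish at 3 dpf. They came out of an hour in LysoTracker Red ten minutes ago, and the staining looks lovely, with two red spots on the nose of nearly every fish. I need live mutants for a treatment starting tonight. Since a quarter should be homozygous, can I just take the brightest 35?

**Accepted answer**

Taking the top 35 now would give you the expected number of fish with many of the wrong genotype. Fresh staining is only slightly stronger in mutants, and you have around 105 siblings, some of which will be bright by chance. After treatment, those healthy fish would look as though you had cured them.

Put the dish back in the incubator with clean water. Those spots are the olfactory placodes, and the useful difference is how slowly they fade. Mutant placodes stay bright for several hours, probably because their lysosomal compartment is enlarged, whereas sibling placodes go dim.

Here is the whole procedure, which you can join at step 3.

1. Wash the larvae twice with egg water.
2. Stain in the dark for one hour at 1 µM, which is a 1:1000 dilution of 1 mM LysoTracker Red DND-99. Treat known wild types identically.
3. Wash three times.
4. **Give them two hours in dye-free egg water at 28.5°C, away from light.** A few more quick washes will not do the same job.
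5. Put small groups in 0.16 mg/ml tricaine and view them under red fluorescence.
6. Make sure the wild types have gone dim. Otherwise, renew the water and extend the wait.
7. Collect the fish whose placodes still shine strongly, wash off the anesthetic and plate them.

Use the one-quarter expectation as a check afterward, without forcing the count. If half the dish is positive, washout is probably unfinished. If you stained no wild types today, that check and genotyping matter all the more.

Nearly all your picks should be homozygous, although that expectation rests on limited evidence from a single allele, and it is unclear how many mutants get missed. Genotype a sample of both the kept and rejected fish to find out for your line, and genotype any apparent responders. Treat the dim fish as a mixture, because the stain is not known to distinguish carriers from wild types.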